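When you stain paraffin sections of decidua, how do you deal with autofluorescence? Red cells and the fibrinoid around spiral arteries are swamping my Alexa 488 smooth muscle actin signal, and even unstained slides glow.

I'd move the smooth muscle actin to Alexa 647. Red cells and fibrinoid fluoresce strongly in green and much less in far red, so changing the secondary often solves it. Leave the green channel empty and image it as a map of the background.

If you still need a quencher, use 0.1% Sudan Black B in 70% ethanol, well filtered, for 10 to 20 minutes after the secondary. Rinse in detergent-free PBS and use an aqueous mountant. It can add far-red background, so it suits staying with 488 better. TrueVIEW is a good alternative because it targets red cells and structural proteins. Borohydride alone is unlikely to be enough.

Compare treatments on adjacent sections, each with a no-primary control at the same exposure, and judge signal against background, since quenchers also dim real staining. Include an unremodelled artery as your positive control, because remodelled spiral arteries lose their smooth muscle and a fibrinoid-rich wall may have very little actin to find.

If the glow persists and you don't need colocalisation, switch to HRP and DAB with a thorough peroxide block. A PAS counterstain shows the fibrinoid nicely alongside it.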